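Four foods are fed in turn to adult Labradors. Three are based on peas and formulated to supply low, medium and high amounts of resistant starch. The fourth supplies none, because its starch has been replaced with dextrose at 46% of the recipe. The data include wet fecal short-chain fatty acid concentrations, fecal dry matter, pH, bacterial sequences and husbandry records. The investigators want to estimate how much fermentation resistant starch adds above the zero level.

Simply subtracting the zero diet would credit resistant starch with any harm done by the sugar. To see why, follow how the measurement arises.

Starch that escapes digestion is fermented in the colon, yielding acids that lower pH. What appears in feces also depends on absorption, transit and water. A heavy dextrose load can cause diarrhea, probably osmotically, and disturb all three. Roughly, then:

Observed difference = resistant starch effect + effect of illness on the control + other recipe effects.

One contrast cannot separate these terms, which leads to the following procedure.

1. Establish whether the illness term exists. Summarize stool scores, dry matter, intake and weight change by food, looking for 3.5–4 on a scale from 1 (liquid) to 5 (hard). Fecal mass misleads because liquid stool escapes collection. Laboratories report mixed results, so check these particular dogs.
2. Remove dilution: dry-basis concentration = wet concentration ÷ dry matter fraction. This corrects only for water, so a sick control remains unsuitable.
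3. Establish the doses by assaying the finished foods. Glucose-based assays can count dextrose as starch, and ground samples may misrepresent what reaches the colon.
4. Examine all six pairwise contrasts. A dose effect should tend to order the pea foods, whereas a control problem separates them all from the control by a similar amount. Read diversity beside the stool scores, since it can rise during diarrhea.
5. If the control caused diarrhea, report it as the likely source of the gap and estimate the effect among tolerated foods alone. At low levels, even a fourfold range may barely move total acids or microbiota. That leaves larger doses untested, and processing differences may still matter.

With only one tolerated food, the effect would be undeterminable. Without stool records, diarrhea would remain a likely explanation. To avoid the illness term in future, use a pregelatinized starch control and pilot it, since its tolerance also needs confirming.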